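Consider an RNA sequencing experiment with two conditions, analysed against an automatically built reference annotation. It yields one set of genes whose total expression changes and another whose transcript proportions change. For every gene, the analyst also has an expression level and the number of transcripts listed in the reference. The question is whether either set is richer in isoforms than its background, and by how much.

Look for a ceiling on the counts first, and treat any gene that reaches it as having at least that many transcripts. The reason follows from how the list is made.

Suppose a pipeline could annotate T transcripts for a gene but retains at most C. It records Y = min(T, C). Below C, nothing is lost, whereas every T of C or more collapses onto one value. The signature is therefore a sudden stop, often with a spike. To see it, tabulate distinct transcripts per gene in the entire unfiltered reference. Ensembl release 112 for Atlantic salmon stops at ten, although a technical cause is unproven. Long reads or a second annotation, where available, can show whether the top genes go higher.

Now let p be the fraction of a set at C, and e the average of T − C among those genes. All other genes lose zero, so

mean(T) − mean(Y) = p × e.

If p were 0.2 and e were 3, the mean would fall short by 0.6. Richer sets lose more, which usually narrows differences between plain averages.

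Since p is observable, report it for each set, and finish the histogram with a bin labelled "C or more". Since e is not, the mean cannot be repaired from the reference. Average only genes below C, in every set and background alike. This describes a narrower population, lowers the means again, and is not a demonstrated reduction in bias. The expression analyses retain all their genes.

Proportions can change only when Y is at least two, so draw each background from genes passing the same filters as its set.

Finally, genes at C still outrank all others. Run a permutation Wilcoxon test, shuffling labels within expression strata, both with them tied at the top and without them. Disagreement means the conclusion rests on uncertain counts, and should be reported.

A tail that dwindles smoothly calls for no exclusion. Even then, Y describes the annotation and does not establish what cells produce.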